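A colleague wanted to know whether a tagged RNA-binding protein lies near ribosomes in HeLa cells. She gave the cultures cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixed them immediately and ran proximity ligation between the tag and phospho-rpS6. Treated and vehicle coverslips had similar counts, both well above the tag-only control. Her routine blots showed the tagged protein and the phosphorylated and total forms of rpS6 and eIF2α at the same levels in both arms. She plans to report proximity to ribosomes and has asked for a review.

Report the proximity as planned, using the coverslips already counted.

An elongation inhibitor becomes a concern when it disturbs the state it was meant to hold. Emetine, or cycloheximide at 200 µg/ml for an hour, can reduce a regulatory protein's signal with phospho-rpS6 while inducing eIF2α phosphorylation, a marker of initiation arrest. Ribosomes can stay on mRNA while a partner that needs active translation leaves. Here the exposure was mild and brief, and eIF2α phosphorylation stayed at baseline. The matching vehicle counts also show that there is no loss to explain.

The usual analysis is therefore sufficient:

1. Average the dots per cell for treated, vehicle and tag-only samples within each biological replicate, using the same detection threshold throughout.
2. Subtract the tag-only background from both experimental arms.
3. Express retained signal as (treated − background)/(vehicle − background). Similar counts well above background give a value near one, as expected of a treatment that preserves the association.
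4. Show the vehicle arm beside the treated arm, since it establishes that fixation alone captures the signal.
5. Include the blots. Steady levels of the tagged protein and phospho-rpS6 mean that changes in epitope abundance are not distorting the comparison.
6. State the dose, duration, temperature and prompt fixation in the methods.

The conclusion should say that the protein lies close to phospho-rpS6, consistent with ribosome association. Proximity ligation does not establish direct binding.

If she later wants to claim that the association requires translation, she can add separate arms with puromycin and with cycloheximide at 200 µg/ml for one hour, expecting markedly fewer dots if it does. Sucrose gradients could then confirm that the protein sediments with polysomes after mild cycloheximide and leaves them after puromycin. Her present claim can go forward as it stands.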